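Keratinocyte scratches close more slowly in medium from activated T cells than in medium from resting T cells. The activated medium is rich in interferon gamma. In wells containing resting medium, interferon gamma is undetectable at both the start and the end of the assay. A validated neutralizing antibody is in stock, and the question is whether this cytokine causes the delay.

1. Check what the control contains. Complete blockade can conceal a rescue when migration depends on a baseline amount of the target, which calls for careful titration. These control wells have no detectable baseline to lose.
2. Use one saturating dose, since removing all the interferon gamma activity recreates the control condition.
3. Run antibody and matched isotype in both media to reveal nonspecific effects.
4. Compare closure with resting medium plus isotype. Recovery to that level implicates interferon gamma, while a remaining delay points to other mediators.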